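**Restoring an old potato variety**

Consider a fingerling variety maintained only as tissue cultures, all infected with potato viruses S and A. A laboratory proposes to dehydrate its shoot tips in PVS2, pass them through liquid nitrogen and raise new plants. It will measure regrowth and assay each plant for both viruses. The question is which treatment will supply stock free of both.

The two viruses respond differently. Ordinary cryotherapy sometimes removes A, but S remains. Cutting the exposure to five minutes reduces regrowth without curing the plants, so poor recovery is no evidence of success.

The effective change comes before excision. Shoots are grown for four weeks with 100 mg/L ribavirin, and their tips are then frozen after 60 minutes in PVS2. Around 10–30% regrow, and most of these are clean. Where antivirals are unavailable, two weeks of heat, with 16-hour days at 40°C and nights at 28°C, can precede freezing. Some 10–25% then regrow, of which a fifth to two-thirds are clean.

A laboratory unable to pretreat should compare its normal exposure with 135 minutes in large batches. The latter kills at least 95% of tips and occasionally gives a clean plant, although very few plants support that finding.

For the fingerling, the choice is ribavirin followed by ordinary freezing. Plants are accepted when RT-qPCR finds neither virus at three months and again after three months in the greenhouse.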